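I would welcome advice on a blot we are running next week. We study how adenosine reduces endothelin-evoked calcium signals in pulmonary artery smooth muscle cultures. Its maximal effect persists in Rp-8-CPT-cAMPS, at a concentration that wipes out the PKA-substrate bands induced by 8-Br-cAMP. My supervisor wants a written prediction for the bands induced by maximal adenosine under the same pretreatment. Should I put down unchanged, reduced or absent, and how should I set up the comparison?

Put down reduced. Your antagonist clearly reaches PKA, although receptor-generated cAMP may outcompete it at some sites. One small pool that stays saturated could account for the whole calcium effect. The antibody reports on many pools, so its signal can fade considerably while that effect holds.

Set up vehicle, adenosine and 8-Br-cAMP wells, each with and without antagonist, after titrating the analog to match adenosine's band intensity. Use unsaturated exposures and correct for protein loading. Subtract the corresponding vehicle signal from each stimulated lane. If A is the increase with antagonist and C is the increase without it, report 1 − A/C.

Alongside this, take both assays through a full adenosine concentration range so that each gets its own estimate of reserve. For calcium, give the maximum and the fold shift, 10^(control pIC50 − inhibited pIC50). You may find a rightward shift of a few fold beneath the unchanged plateau.

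Avoid promising an exact percentage. The evidence behind this forecast is slim, and your own independent cultures should settle its size.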